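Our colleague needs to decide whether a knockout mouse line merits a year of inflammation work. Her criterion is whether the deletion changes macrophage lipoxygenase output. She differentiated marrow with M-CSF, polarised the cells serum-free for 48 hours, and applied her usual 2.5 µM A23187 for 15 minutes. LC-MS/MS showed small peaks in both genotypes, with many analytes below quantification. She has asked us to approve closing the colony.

Keep the colony until the assay has been repeated with a stronger trigger. Brief ionophore exposure can draw little from polarised mouse marrow macrophages, and two genotypes near the detection floor will look alike even if their capacities differ.

She should switch to 1% v/v sterile-filtered Staphylococcus aureus-conditioned medium for 3 hours at 37 °C, in PBS with 1 mM calcium chloride. This generally elicits considerably more cyclooxygenase and 5-, 12- and 15-lipoxygenase products. Supernatants should be collected into two volumes of ice-cold methanol with deuterated standards for her usual extraction.

Both genotypes need the same batch and sex-matched donors, since female cells can produce several times more mediators. She should include 1% uninoculated broth controls, a cell-free stimulus blank and a viability measurement.

Support for this stimulus is thin and varies between laboratories, so she must first establish that it works in her wild-type cells. For each product class, she should divide the stimulated amount per milligram of protein by the broth value. Only with clear induction can the genotype comparison inform the colony's future.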